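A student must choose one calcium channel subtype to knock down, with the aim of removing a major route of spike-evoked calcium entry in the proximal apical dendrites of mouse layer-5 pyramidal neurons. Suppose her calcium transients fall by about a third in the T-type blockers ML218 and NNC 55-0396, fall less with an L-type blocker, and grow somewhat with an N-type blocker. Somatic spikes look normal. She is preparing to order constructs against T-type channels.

**Do these data justify her order?**

They do not. The estimate 1 − drug/control requires an unchanged dendritic spike. Her T-type drugs can lower that spike, possibly off-target, and so recruit fewer channels of other types. A knockdown might not reproduce their effect.

**What should she measure before choosing?**

She should image voltage at the calcium recording site, at 20 kHz, in about 8–10 cells per blocker. She should compare heights, then subtract peak-aligned control traces from drug traces, looking for widening beyond prestimulus noise. A smaller spike leaves the share unresolved and calls for a chemically unrelated blocker. Because laboratories report mixed results, her own recordings must decide.

**Can she rule out N-type channels as a source?**

She cannot. They activate BK potassium channels, so blocking them prolongs the spike and lets extra calcium in by other routes. She should apply 1 μM iberiotoxin, add the N-type blocker, and compute 1 − (signal with both)/(signal with iberiotoxin). A switch to a reduction supports coupling and estimates N-type entry during the broadened spike.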